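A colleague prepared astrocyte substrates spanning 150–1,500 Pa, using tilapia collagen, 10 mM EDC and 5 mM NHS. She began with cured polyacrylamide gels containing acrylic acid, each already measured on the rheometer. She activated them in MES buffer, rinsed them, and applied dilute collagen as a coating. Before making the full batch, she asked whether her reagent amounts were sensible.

Her amounts are reasonable. An NHS:EDC ratio of 0.5 causes trouble when the reagents must turn acidic 0.3 wt% tilapia collagen into a gel of predictable stiffness. That job calls for a ratio of 0.1 and 22–100 mM EDC. Her gels were already cured, however, so the polyacrylamide network sets their modulus. EDC and NHS merely attach the coating, and the 10 mM dose has no gel to build. She should proceed with her recipe, wash well, and make the routine check that collagen coverage is similar across stiffnesses.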